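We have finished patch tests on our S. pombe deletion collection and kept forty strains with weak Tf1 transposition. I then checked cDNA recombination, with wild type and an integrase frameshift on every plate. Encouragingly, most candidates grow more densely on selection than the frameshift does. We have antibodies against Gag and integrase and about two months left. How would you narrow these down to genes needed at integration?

The customary move is to accept anything that reaches the frameshift, but that bar is about a third too low. Your candidates encode integrase, which aids recombination even when integration fails, whereas the frameshift lacks it. That so many beat your control is a warning.

Spend your first weeks building several active-site substitutions and confirming that they retain protein but cannot integrate. Retest candidates and all controls in liquid, counting recombinants per viable cell, since patches can hide severalfold losses.

Normalize to wild type and call the catalytic mutants' average B. Expect around two-thirds, though that estimate rests on few alleles. Place your cutoff slightly lower according to your scatter, for example 0.60 if B is 0.67. Divide each candidate's value by B to show any shortfall.

Next, use both antibodies on every candidate and shelve those down at least twofold. Blot the remainder for mature cDNA, and check that giving them the frameshift element lowers recombination to the parental frameshift level. Describe the survivors as candidates for a late step.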